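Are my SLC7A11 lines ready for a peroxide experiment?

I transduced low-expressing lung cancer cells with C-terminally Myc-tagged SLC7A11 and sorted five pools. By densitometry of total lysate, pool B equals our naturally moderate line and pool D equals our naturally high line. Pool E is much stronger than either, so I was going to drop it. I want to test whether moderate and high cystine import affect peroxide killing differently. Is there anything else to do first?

Accepted answer: Keep E, because it may be your real high line. B and D will probably import less than the lines they resemble. Overexpressed SLC7A11 tends to do less per unit of protein, including at moderate levels. The likely explanation is that it has to win SLC3A2 away from other transporters to get to the surface, while densitometry counts it wherever it sits. A strong SLC3A2 band or a gain over parental uptake won't rule that out.

Assign the pools this way:

1. Plate the parent, both references and all pools in 12-well plates. Leave them unstressed, as peroxide pushes uptake up and loss of intracellular glutamate pulls it down.
2. Add medium with 5 µM cystine and 0.04 µCi of [14C]cystine per well. Incubate for a time you have confirmed is linear, then wash, lyse and count. Verify specificity with erastin or a knockout.
3. Work out (counts − background)/cell number, and divide by the parental result. Your references define the goals, typically two to five times parental for moderate and roughly ten times for high.
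4. Call a pool moderate or high only when its uptake meets that goal, and expect its band to outshine the reference. If E falls short, make stronger pools.
5. To size the deficit, plot uptake per microgram of total protein against normalised band signal. Surface SLC7A11 measurements and SLC3A2 co-expression can probe the cause if you need it.
6. Confirm that your chosen pools share their references' phenotypes.

Your question is especially sensitive to this. At 1 mM hydrogen peroxide, uptake near fivefold can be protective, whereas near ninefold can worsen killing. An underperforming D could convince you that high import protects. Glucose starvation is a weaker check, since it affects both levels.

Don't just multiply your bands by some factor. Only a few tagged lines support this pattern, its size is unsettled, and tags or cell background might explain some of it.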